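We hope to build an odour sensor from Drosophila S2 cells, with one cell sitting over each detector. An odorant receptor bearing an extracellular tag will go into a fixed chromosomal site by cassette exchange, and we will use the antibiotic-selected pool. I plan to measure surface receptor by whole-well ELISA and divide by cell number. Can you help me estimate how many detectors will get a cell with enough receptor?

Measure individual cells before settling the layout, because the ELISA supplies only their mean. Targeted integration does not guarantee equal expression. Selected HEK293 pools made with the Flp-In system carry widely differing amounts of GPR18, down to undetectable, while certain other receptors are uniform. Whether your insect cells share that behaviour needs checking, since it would leave some detectors blind despite a good ELISA signal.

Stain the tag on chilled live cells from the pool and from untransfected S2 cultures, and compare them by flow cytometry. Let the untransfected cells set the detection limit. If the whole pool is close to that limit, improve the stain. If it forms a single narrow positive peak, use your average.

For a wide spread, or one containing negatives, start by trying the measured values in your design calculation. Subtract background, raise negative values to zero, and scale to a mean of 1. Draw one value at random per detector, express your requirement on that same scale, and size the array from the fraction that meets it.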